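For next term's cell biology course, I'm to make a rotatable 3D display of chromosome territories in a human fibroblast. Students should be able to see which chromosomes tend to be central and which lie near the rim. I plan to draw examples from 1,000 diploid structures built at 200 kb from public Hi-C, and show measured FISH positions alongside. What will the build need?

Convincing territories could still be misplaced. Built this way from simulated fibroblast Hi-C, models need the combined effect of rare contacts between chromosomes: a probability cutoff of 0.002 recovers the reference radial arrangement, but 0.008 discards too much.

I'll therefore bring just the interchromosomal cutoff down to about 0.002 in rounds, letting each converge. Real maps are noisier and may not share that benefit, so I'll also build at 0.008, all else equal, keeping FISH out of both. The class gets whichever version better matches the FISH positions.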